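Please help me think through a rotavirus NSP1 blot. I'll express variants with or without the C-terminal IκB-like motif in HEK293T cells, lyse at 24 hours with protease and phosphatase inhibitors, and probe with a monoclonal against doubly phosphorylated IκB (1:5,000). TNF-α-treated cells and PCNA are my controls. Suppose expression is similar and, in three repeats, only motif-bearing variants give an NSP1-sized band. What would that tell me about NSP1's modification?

Your signal starts with NSP1 made in the cell, where a kinase can modify the serines of its IκB-like motif. Some of that protein may be degraded, dephosphorylated or left in the pellet, although your inhibitors limit losses after lysis. These routes would weaken a band without creating one, and similar expression makes simple abundance a poor explanation for the difference between variants.

On the gel, could the band be something else? NSP1 can stabilize phosphorylated IκBα by interfering with β-TrCP, so that signal could also depend on the motif. However, IκBα runs at roughly 35 to 40 kDa and NSP1 at roughly 55 kDa. Your TNF-α lane locates the former, and ubiquitinated IκBα would tend to form a ladder, so confusion is unlikely.

At the antibody step, the concern is binding to the motif without phosphate, since removing the motif removes both the sequence and its modification. To explain your result, though, a monoclonal that discriminates against its own unphosphorylated target would have to bind an unphosphorylated, imperfect copy well. Overexpression and nearby acidic residues could encourage weak binding, but carboxylates are usually poor substitutes for the phosphates such antibodies recognize. A clear band at 1:5,000 is much more readily explained by phosphorylation. TNF-α confirms that detection works and PCNA checks loading, although neither directly tests this point.

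I would read your result as good evidence that NSP1 is phosphorylated on its C-terminal IκB-like motif in HEK293T cells, probably at both serines, thereby mimicking the IκB phosphodegron. Loss of the band after lambda phosphatase treatment without inhibitors, with total NSP1 unchanged, would confirm it. The blot does not identify the kinase or the fraction of NSP1 modified, and establishing that both serines are occupied would need site-specific evidence such as mass spectrometry.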